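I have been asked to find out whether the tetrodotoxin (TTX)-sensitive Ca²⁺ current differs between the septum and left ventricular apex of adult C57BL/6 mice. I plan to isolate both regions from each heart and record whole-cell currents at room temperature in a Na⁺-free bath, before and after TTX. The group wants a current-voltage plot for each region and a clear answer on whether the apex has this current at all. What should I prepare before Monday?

My habit would be to thaw our Cs⁺ pipette solution, since it suppresses K⁺ currents, but here it would give me the wrong answer. With no Na⁺ in the bath, Cs⁺ leaves through cardiac Na⁺ channels while Ca²⁺ enters. TTX blocks both movements, so subtraction gives me their sum. In the apex that sum is only outward, and I would call a real Ca²⁺ current absent. The septum would still show inward current at the more negative steps, reassuring me falsely. K⁺ flows outward too, so it is no help.

The essential change is to replace pipette Cs⁺ with impermeant N-methyl-D-glucamine (NMDG⁺), which uncovers the inward current in mouse apex at room temperature.

First, I will make the pipette solution with 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl/Tris base.

Next comes the bath, with 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, brought to pH 7.4 the same way. I must keep Na⁺, Cs⁺ and K⁺ out of it, since they could carry inward current. Both regions will get identical solutions.

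At the rig, I will hold at −100 mV, step to voltages from −90 to −25 mV, and repeat in 10 µM TTX. I will subtract the TTX traces from the controls, divide by cell capacitance, and compare densities at each voltage. I expect inward current in both regions, with less in the apex.

If anyone compares my traces with Cs⁺ recordings, I should explain that this recipe also drops ingredients such as tetraethylammonium and glutamate, so the extra inward current need not equal what Cs⁺ concealed. For Monday, I will make one batch of NMDG⁺ pipette solution and use it for every cell.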